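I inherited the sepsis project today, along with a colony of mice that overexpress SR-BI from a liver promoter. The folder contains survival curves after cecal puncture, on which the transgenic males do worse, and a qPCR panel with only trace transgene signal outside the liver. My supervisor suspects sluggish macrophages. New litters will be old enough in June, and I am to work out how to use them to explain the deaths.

Most people would start with phagocytosis assays, but those would miss a hormonal cause. Trace expression elsewhere does not reassure me: the liver probably diverts HDL cholesterol, which can leave resting adrenals almost without lipid and weaken their corticosterone response.

I will stain adrenals with Oil Red O, compare septic corticosterone between genotypes, and split both transgenics and littermates into steroid and vehicle arms. Rescue means that treated transgenics outlive vehicle-treated transgenics. Merely matching treated littermates is insufficient, because steroids might worsen their survival. Any claim about macrophages must wait for those comparisons.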